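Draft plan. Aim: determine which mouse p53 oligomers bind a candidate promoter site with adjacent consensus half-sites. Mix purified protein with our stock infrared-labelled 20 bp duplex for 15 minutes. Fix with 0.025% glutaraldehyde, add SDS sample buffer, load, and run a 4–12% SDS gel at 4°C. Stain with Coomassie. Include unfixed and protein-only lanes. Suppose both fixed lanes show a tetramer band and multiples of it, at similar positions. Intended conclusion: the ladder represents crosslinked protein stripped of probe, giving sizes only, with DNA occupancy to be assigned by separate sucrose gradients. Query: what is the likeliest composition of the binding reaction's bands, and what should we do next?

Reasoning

Two adjacent half-sites should accommodate one p53 tetramer, and p53 also forms tetramers and larger assemblies without DNA. A ladder in both fixed lanes is therefore unsurprising. Some higher bands could come from crosslinking between colliding tetramers, but that does not tell me where the probe went.

Do similar positions show that it was stripped? The duplex is about 13 kDa, against roughly 175 kDa for the tetramer. That difference could easily disappear in a broad crosslinked band near the top of a gradient gel, and Coomassie reports only protein.

The better argument for stripping is chemical. Glutaraldehyde reacts readily with lysines and poorly with duplex DNA, while SDS normally disrupts noncovalent binding. But I need to picture what the protein is doing to the probe when it is fixed. Four core domains sit around the duplex, tied together through their tetramerization domains. Crosslinks within and between subunits could lock that grip and resist unfolding, holding DNA without any covalent bond to it. No heating step is listed, and the gel runs cold, which favours survival of both the duplex and the complex. A short probe could still slide out, so retention may be partial.

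On balance, I expect the binding reaction's bands to contain crosslinked tetramers and their multiples with probe still held in at least some of them. I am only moderately confident, but the label makes this cheap to check.

Before committing to gradients, I would scan the gel for infrared signal, doing so before staining because Coomassie itself fluoresces in the near infrared. I would also compare excess unlabelled specific and mutant competitors, added before fixation. Signal that follows the protein bands and disappears only with specific competitor would identify the probe-bearing species directly, leaving gradients as the fallback if none is retained.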